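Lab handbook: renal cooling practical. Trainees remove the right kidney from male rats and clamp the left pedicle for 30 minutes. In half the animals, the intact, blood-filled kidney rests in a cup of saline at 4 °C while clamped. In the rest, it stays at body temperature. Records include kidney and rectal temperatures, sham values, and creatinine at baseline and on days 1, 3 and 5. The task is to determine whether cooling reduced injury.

These creatinine curves arise as oxygen-starved tubules are injured, filtration falls and the kidney recovers. Cooling slows oxygen demand. Saline becomes a concern when flushed through the vessels, where it replaces blood and can cause worse, longer injury than brief warm clamping. Labs differ on that effect, so check any saline flush against unflushed clamping and cold preservation solution. Here the saline only surrounds the kidney, and the ordinary comparison applies.

1. Verify equal clamp times and normal rectal temperatures, because duration and body temperature both affect injury.
2. Confirm that the bathed kidneys cooled, since that is the treatment being tested.
3. Check that shams stayed normal and warm kidneys were recovering by day 3, as expected after this mild insult.
4. Compare day 1 creatinine with a two-sided test and confidence interval, because the groups may converge later.
5. Read lower creatinine in cooled animals as protection from surface cooling. No preservation-solution or vessel-repair group is needed, because no vessel was opened or flushed.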